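When you predict infinite dilution activity coefficients (γ∞) in ionic liquids with COSMO-RS, the most expensive level can be the least accurate. In 1-ethyl-1-methylpyrrolidinium and 4-ethyl-4-methylmorpholinium diethyl phosphate at 308–358 K, COSMOtherm's BP-TZVPD-FINE overestimates C7–C10 n-alkanes roughly tenfold, and cycloalkanes and alkenes about four- to sixfold. Choosing it by habit carries those errors into your solubility estimates and separation designs.

The cheapest level, BP-SVP-AM1, comes closest for these hydrocarbons, although it runs low. BP-TZVP runs lower still. A possible explanation is that the interaction model limits accuracy more than the quantum chemistry does.

In these liquids, start with BP-SVP-AM1 for hydrocarbons or diverse solute sets. Across a diverse set, expect an error of about twofold, compared with about threefold for FINE. For methanol, ethanol, small ketones and tetrahydrofuran, the usual choice of FINE is right, with typical errors below about 30%. It also reduces the error for 1,4-dioxane.

Your usual level is fine for roughly ranking chemically diverse solutes, or for telling which of these two liquids gives the higher γ∞. All three levels do both well, even when absolute values are wrong tenfold, so a good ranking cannot validate those values.

Results differ between labs, so check which level works best in your own setup. Do the same for other ions, solute families or parametrization releases, where the ordering is not established.

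1. Find measured γ∞ for two or three solutes per family in your liquid or its closest relative.
2. Run all three levels, generating solutes and ions to match each parametrization. For BP-SVP-AM1, use AM1 geometries followed by BP/SVP COSMO single points.
3. Put predictions and measurements on the same mole-fraction basis. If you treat the ions as separate components, halve γ∞ to reach the ion-pair basis, unless the software already has. This factor of two can change the winner.
4. Calculate the root mean square of ln(predicted/measured) for each family and level. Percentage errors favor underestimation, which cannot exceed 100%.

If the levels tie, keep your usual one, and if all miss by more than your design can tolerate, use measurements. Whenever you need absolute γ∞, include the cheapest level in the comparison and choose the one with the smallest error for each solute family.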